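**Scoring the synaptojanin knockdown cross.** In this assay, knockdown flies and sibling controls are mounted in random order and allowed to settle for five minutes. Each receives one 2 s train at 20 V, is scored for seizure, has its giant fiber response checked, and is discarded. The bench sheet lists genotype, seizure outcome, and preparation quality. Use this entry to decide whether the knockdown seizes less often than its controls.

1. Confirm the train count. Earlier subthreshold trains can apparently protect flies during ascending voltage series, but these animals each received only one train, so no additional schedule is needed.
2. Exclude and tally failed preparations, because they cannot reliably show a seizure.
3. Compare seizing and non-seizing counts between genotypes with Fisher's exact test, since each fly supplies one independent outcome.
4. Report both fractions with confidence intervals to show their precision. Describe the result as susceptibility at 20 V, because one voltage does not locate a threshold.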